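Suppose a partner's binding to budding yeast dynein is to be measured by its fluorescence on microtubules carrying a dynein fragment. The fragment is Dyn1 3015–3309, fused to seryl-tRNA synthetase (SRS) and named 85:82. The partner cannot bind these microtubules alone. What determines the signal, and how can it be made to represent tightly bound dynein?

The start, 3015, lies four residues before the true 85:82 boundary, giving the weak 89:82 stalk register.

Signal is proportional to bound fusion multiplied by partner recruited per fusion. Against Dyn1 3097–3220 grafted onto SRS's coiled coil, roughly ninefold weaker microtubule binding lowers the first factor. For She1, though not necessarily other partners, the second also falls, so matching occupancy cannot close the gap.

The construct must therefore change. Choose the graft or, where the native stalk is required, 3019–3309 with its K3077C/A3250C disulfide formed and reducing agents excluded.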